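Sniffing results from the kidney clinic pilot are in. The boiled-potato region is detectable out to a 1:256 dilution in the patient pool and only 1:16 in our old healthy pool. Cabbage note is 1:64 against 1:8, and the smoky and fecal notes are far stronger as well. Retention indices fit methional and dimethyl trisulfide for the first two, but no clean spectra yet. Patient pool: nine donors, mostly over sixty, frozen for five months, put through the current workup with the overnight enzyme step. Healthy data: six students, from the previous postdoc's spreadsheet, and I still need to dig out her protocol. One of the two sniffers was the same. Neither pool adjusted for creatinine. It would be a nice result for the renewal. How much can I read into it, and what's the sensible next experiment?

You can't attribute it to kidney disease yet, because the enzyme step alone could explain the whole pattern. The gaps are three or four twofold dilution steps, beyond the usual one or two of sniffer variation, but the pools aren't comparable.

Find that protocol first and see whether she skipped the enzyme. Hydrolysis strengthens smoky and fecal notes, since phenols are mostly excreted as conjugates. Helix pomatia glucuronidase/sulfatase, if that's what you use, can also raise methional and dimethyl trisulfide tenfold or more, about the size of your gaps. Neither has an obvious conjugation site and their precursors are uncertain, so check the rise with your own workup. Urine concentration, age, storage and sniffers differ too.

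Next, run the patient pool beside a new, roughly age-matched healthy pool, each with and without enzyme, plus an enzyme blank. Incubate the no-enzyme aliquots too, and add unincubated ones to reveal artifacts. Match creatinine, record osmolality because kidney disease affects creatinine excretion, and have the same two people sniff blinded duplicates. If time is short, putting fresh healthy urine through your current workup is the quickest check. If it approaches 1:256 and 1:64, the workup probably explains your result.

Confirm both identities against authentic standards by odor and retention on two columns, supported by SIM. If the gap survives, quantify individual donors with labeled standards, since one person can drive a pool.

For the renewal, say that the pilot found intense odor regions in enzyme-treated patient urine, tentatively assigned to methional and dimethyl trisulfide, and make the controlled comparison an aim.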